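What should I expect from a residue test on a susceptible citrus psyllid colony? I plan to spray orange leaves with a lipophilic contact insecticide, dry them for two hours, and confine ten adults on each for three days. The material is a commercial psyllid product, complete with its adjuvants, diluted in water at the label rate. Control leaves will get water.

Expect mortality well above the controls. A greasy compound on a waxy surface does raise the question of delivery, since a poison that stays outside its target looks weak. Unformulated insecticides can appear inactive by contact until 0.01% Tween-80 is included, probably because they spread and enter poorly without it.

That false negative, however, depends on applying the compound without such help. Your product brings its own adjuvants, and the label dilution puts them at their intended strength. The kill you see will be a fair measure of that product on these leaves.

Mix it as directed, let the deposits dry, and score intoxicated and dead insects separately at 24, 48 and 72 hours.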